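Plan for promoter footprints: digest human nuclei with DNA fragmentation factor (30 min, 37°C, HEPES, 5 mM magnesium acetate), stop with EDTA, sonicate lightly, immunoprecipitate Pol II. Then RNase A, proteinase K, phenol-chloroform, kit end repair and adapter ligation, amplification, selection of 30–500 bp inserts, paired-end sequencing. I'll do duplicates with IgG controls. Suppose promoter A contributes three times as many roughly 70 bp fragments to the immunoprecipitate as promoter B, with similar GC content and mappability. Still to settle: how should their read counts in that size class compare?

Read counts will track fragment numbers unless one promoter's fragments enter the library more efficiently. End chemistry is one possible cause, since overhangs or missing phosphates can hinder ligation. However, DNA fragmentation factor leaves mostly blunt or nearly blunt ends with 5′ phosphates and 3′ hydroxyls, which are good ligation substrates. The end-repair step handles remaining overhangs and most ends made by sonication. Erasing the difference would require B's fragments to convert three times as efficiently as A's, which is implausible with the same nuclease and repair reaction.

Short fragments can also be lost during cleanup or amplified differently from longer ones. That could distort comparisons between size classes, but both sets here are about 70 bp, well inside the selected range and similar in GC content. Their losses should therefore largely cancel, and similar mappability preserves the ratio at alignment.

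Promoter A should give about three times as many read pairs as promoter B in the roughly 70 bp class within each library, subject to counting noise. Because genuine footprints can share identical ends, duplicates should not be removed by coordinates alone, which could compress that ratio at high depth.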